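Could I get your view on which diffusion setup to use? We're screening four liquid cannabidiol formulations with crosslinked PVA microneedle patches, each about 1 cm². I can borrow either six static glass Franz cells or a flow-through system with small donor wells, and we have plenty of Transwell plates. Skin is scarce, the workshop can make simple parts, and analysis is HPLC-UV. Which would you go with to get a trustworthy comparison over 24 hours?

I'd use the six static Franz cells. They should accommodate the patches, let you check insertion and bubbles, and allow cannabidiol to accumulate to levels HPLC-UV can measure. Check that the orifice clears the swollen patch, since a 1 cm square already has a 14 mm diagonal.

Ask the workshop for rigid open steel grids to clamp between the chambers, over a spacer ring that gives each patch room to swell. Under liquid, a loose weight can let needles lift out before the skin hydrates them, making a good formulation look useless. Start with a 0.5 mm spacer, but your PVA may need a different gap, so check in a pilot that the needles finish swollen and embedded. First soak spare patches in each formulation, because oils and neat glycols may barely swell PVA.

Use pig skin dermatomed to about 500 µm, insert at a fixed force for 30 seconds, clamp, and allow 30 minutes of swelling before adding the same volume, say 1 mL, over each grid. Keep the skin at 32 °C and cover the cells against light and evaporation. For the receiver, start with PBS containing 2 to 5% hydroxypropyl-β-cyclodextrin or 1 to 2% polysorbate 80. Confirm that it dissolves at least five times the highest expected concentration, keeps cannabidiol stable for 24 hours and doesn't interfere at around 220 nm.

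After the pilot, put all four formulations in every run, using skin from one animal per run and rotating positions. Rotate needle-free controls through the two spare cells. If these deliver much, confine the liquid to the patch backs with sealed PTFE or stainless steel wells, or you will be comparing topical vehicles. Four runs give four replicates each from 24 pieces of skin. Sample at 0.25, 2, 4, 6, 8 and 24 hours into glass vials, then extract skin and patches separately in methanol. Cannabidiol tends to stay in skin, so receiver data alone could misrank the formulations.

Flow-through is better only if you cannot maintain sink conditions and the patches fit, but it dilutes samples and tubing can adsorb the drug. Transwells are useful for a rough release screen without skin, provided you check losses to the plastic. If skin is very tight, use them to drop clear failures and give the rest proper replication.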